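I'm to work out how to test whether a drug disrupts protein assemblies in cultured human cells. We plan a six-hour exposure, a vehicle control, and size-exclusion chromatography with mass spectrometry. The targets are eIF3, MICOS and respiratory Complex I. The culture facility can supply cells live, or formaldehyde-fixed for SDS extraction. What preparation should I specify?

Whatever I choose, contacts between proteins have to last through a step designed to dissolve things. Such steps also remove whatever is poorly secured, and afterwards it looks as though it had never been attached. I'm reminded of polyvinyl alcohol culture scaffolds, where acid curing makes the fibres withstand water while peptides blended into them still wash out. Calling a sample stabilised doesn't tell me which parts are.

In fixed cells, SDS would free every subunit that formaldehyde hadn't tied to a neighbour. If a target fell apart in both vehicle and drug samples, I'd underestimate its assembly and could call the drug inactive.

Which target is vulnerable is something I have to know rather than deduce. After 6% formaldehyde for 30 minutes, eIF3 and MICOS survive, but Complex I, projecting into the mitochondrial matrix, runs largely as monomers. Insufficient crosslinking is likely, though the evidence is narrow. Even mitochondrial MICOS can't vouch for it.

I'll request both kinds of cells for a vehicle-only pilot, follow a known complex in each compartment, and divide apparent peak masses by monomer masses. Wherever fixed ratios sit near one but the native complex is intact, I'll test the drug using native extracts.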